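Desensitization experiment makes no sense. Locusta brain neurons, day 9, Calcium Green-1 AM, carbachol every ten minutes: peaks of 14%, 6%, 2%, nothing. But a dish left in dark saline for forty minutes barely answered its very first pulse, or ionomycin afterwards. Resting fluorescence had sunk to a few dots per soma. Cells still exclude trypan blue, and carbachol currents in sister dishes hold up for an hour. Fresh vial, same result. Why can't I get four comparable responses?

Your neurons are most likely clearing the dye from their cytosol. Cultured Locusta neurons can rapidly sequester and expel several common AM dyes, even ones that work in other insects. The unstimulated dish failed in darkness, even with ionomycin, while carbachol currents persist, so desensitization and bleaching don't fit. The dots are probably leftover dye trapped in organelles.

1. Switch to Cal-520 AM, which loads Locusta neurons well. Wash for 10 minutes in L15 with 10 mM HEPES, pH 7.3, then load 8 µM in that medium for 90 minutes at 30 °C.
2. Stagger loading so that no dish sits waiting.
3. Check retention in your cultures by repeating the forty-minute dark test with both dyes. Look for even fluorescence and an ionomycin response as strong as in freshly loaded dishes.

If dye still escapes, try blocking organic anion transport with 1 to 2.5 mM probenecid in all solutions, including the carbachol. Use the sodium salt, or dissolve the acid in NaOH and recheck the pH. Probenecid can affect channels, so compare first carbachol responses with and without it. If dots persist, try loading 2 to 5 µM for 30 minutes at room temperature, then washing for 15 minutes. Failing that, introduce a dextran-conjugated indicator through a patch pipette.

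Once the baseline holds, rerun the four pulses alongside a dish stimulated only at the final time point, ending both with ionomycin. Any extra decline in the repeatedly stimulated dish is your estimate of desensitization.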